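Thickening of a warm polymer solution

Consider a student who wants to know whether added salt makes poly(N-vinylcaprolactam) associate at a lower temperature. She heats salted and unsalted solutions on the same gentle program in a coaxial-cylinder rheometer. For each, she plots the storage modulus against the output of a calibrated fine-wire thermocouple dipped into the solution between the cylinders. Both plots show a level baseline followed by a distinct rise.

Rapid heating in such fixtures can place a transition too low, plausibly when a sensor outside the liquid warms later than the sample. The effect is not found consistently, so users of such sensors should vary the rate, note the direction of drift and adopt the slow limit. Here, however, the thermocouple follows the solution itself, leaving no appreciable delay to correct. The student simply reads where each curve leaves its baseline and compares the two temperatures. She reports them as association onsets, which may precede both gel formation and turbidity.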